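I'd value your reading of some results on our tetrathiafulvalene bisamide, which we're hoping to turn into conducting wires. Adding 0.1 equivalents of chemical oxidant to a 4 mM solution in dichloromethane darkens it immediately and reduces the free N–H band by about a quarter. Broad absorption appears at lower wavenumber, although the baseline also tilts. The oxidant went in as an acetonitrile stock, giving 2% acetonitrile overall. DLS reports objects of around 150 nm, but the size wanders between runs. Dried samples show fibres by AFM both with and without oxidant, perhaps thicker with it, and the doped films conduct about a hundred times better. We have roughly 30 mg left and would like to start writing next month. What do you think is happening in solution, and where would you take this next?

My best bet is that TTF radical cations are pairing with neutral molecules. That may bring the amides together, but treat the lost quarter as an upper bound on new hydrogen bonding. The counterion or acetonitrile could also bind N–H, and oxidation itself may shift amide bands to lower wavenumber. In triarylamine amides this affects several molecules per radical, apparently through mixed-valence association. TTF may differ, but don't just subtract the oxidised fraction. The tilt could be scattering or the tail of an electronic band.

The fibres may form on drying, and doping would raise conductivity even without better assembly. I'd also give the 150 nm little weight, since absorbing, elongated objects make DLS unreliable.

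I'd spend about 15 mg as follows:

1. Run the IR controls first. Compare neutral compound, 2% acetonitrile alone, that mixture with 0.4 mM tetrabutylammonium salt of your counterion, and the oxidised sample, using matched blanks. If either control reproduces the change, try a less coordinating anion or a dichloromethane-soluble oxidant.
2. Titrate from 0 to 1 equivalent at constant acetonitrile content, following IR and UV-vis-NIR in short, sealed cells. A broad band around 1500 to 2500 nm, strongest near half oxidation, would support mixed-valence association, although dimers can give it too. If N–H loss tracks the new electronic bands, oxidation may explain it.
3. Reduce the sample with a slight excess of decamethylferrocene. Recovery of free N–H with the counterion still present would be strong evidence for redox control, though an electronic shift would reverse too.
4. Compare neutral and doped samples from 0.5 to 4 mM. An earlier onset of bonded N–H and C=O after doping, at the neutral fibres' band positions, would support stronger association. For evidence of fibres in solution, try SAXS on both, probably at a synchrotron because dichloromethane absorbs X-rays strongly.
5. Measure conductivity on three independent films of each type, with thicknesses and several electrode gaps. Check that current persists under steady bias, to exclude mainly ionic conduction.

Writing next month is realistic. If the controls are clean, those bonded bands grow and SAXS agrees, build the paper around oxidation-promoted assembly. Otherwise, you still have dopable fibrous films, though calling them wires would need evidence of transport along the fibres.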